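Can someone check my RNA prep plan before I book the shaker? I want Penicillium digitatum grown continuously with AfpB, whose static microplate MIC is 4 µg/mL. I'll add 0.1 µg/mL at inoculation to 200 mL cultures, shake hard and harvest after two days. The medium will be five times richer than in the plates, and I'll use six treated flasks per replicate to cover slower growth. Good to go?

Best answer: Look at where your dose comes from. You're borrowing a potency figure from a setup that differs from yours in several ways at once. Such figures belong to their assay conditions, and a generous dilution is no guarantee when you don't know how far the response has moved.

With this protein and fungus, it moves a long way towards sensitivity in shaken flasks, and nobody knows why. Your dose is MIC/40, so you'll probably have six flasks with nothing to extract.

AfpB present from inoculation can stop growth at around MIC/60 and leave only a twentieth of normal biomass at MIC/130, even in richer medium. Extra flasks can't rescue zero yield, so spend that booking on a titration. Copy your final culture conditions exactly, include an untreated flask, and halve the dose stepwise from 250 to about 4 ng/mL. Go further if you haven't bracketed partial growth. Weigh the two-day harvests, pick a reproducibly inhibitory dose that leaves enough for RNA, and only then decide how many flasks you need.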